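A parasitologist who has carefully cleaned Eimeria oocysts, the parasite's egg-like stage, naturally assumes that DNA extracted from them is Eimeria DNA. Straight after harvest, very little may be. The bulk probably comes from the host and gut bacteria, so a generous yield promises far more than sequencing delivers.

A biochemist may just as readily assume that all DNA freed by a ligand has come off a protein's specific binding site. Some may instead have been spared from aggregation, making the loss of affinity look too large. Both have mistaken a mixed total for one of its parts.

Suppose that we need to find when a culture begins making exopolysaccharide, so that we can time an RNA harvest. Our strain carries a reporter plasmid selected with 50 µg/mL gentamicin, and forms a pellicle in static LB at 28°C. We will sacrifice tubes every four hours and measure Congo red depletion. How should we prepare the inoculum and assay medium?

Onset will be judged from a total just when the wanted part is smallest, and when any other contribution matters most. The cases line up as follows:

- The totals are extracted DNA, freed DNA and depleted dye.
- The targets are parasite DNA, specifically released DNA and polysaccharide-bound dye.
- The extras are foreign DNA, DNA spared from aggregation and, if selection is continued, dye precipitated by gentamicin.

Precipitation could make production seem to start early, and we would harvest RNA too soon. Parasite preparations improve with weeks of storage, but our interference is best prevented at the outset. A matched blank is unreliable because growing cells may alter it.

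Since gentamicin can precipitate Congo red, confine it to the overnight culture. Collect those cells, resuspend them in antibiotic-free LB, and start the tubes at OD600 0.05 with 40 µg/mL dye. Check retention of the reporter by plating the last sample with and without selection. For each time point, include a dye-free culture and a cell-free dye tube, and make the entire series without gentamicin.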